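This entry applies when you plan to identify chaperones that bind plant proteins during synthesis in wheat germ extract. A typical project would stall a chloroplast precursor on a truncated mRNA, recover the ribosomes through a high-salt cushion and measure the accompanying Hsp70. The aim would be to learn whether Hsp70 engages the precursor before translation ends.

1. Always prepare chain-free 60S with the same wash. Blot them with short-chain and long-chain complexes and intact 80S, detecting Hsp70 and each subunit. Surviving salt does not establish chain binding: human ribosomes stalled on luciferase retain Hsp70 that crosslinks to ribosomal eL24, and wheat ribosomes might do something comparable. Similar signal per 60S in the empty lane is your main warning.

2. Divide mass spectrometric iBAQ abundances by the average for large-subunit proteins. Look for a precursor value near one and check the 40S separately, because high salt removes it from some preparations.

3. Measure several identically purified lengths, covering unfolded and folded states where possible. A level that never changes raises suspicion. Where 40S is lost, compare it with eIF6, which binds free 60S independently of the chain.

4. Locate the contacts, for example by DSBU crosslinking, searching against ribosomal proteins, accompanying factors and precursor. Confirm that the precursor links somewhere, such as uL29, since an unreactive chain makes negatives meaningless.

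5. Record precursor binding when length dependence and direct links support it. Enter constant occupancy with solely ribosomal links as presumed background.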